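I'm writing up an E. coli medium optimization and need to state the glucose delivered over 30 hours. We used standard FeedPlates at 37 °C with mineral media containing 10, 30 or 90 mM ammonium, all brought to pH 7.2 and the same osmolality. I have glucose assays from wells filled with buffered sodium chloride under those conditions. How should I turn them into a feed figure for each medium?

The standard matrix's apparent release rate depends on ammonium, dropping from around 0.2 mg/h without it to around 0.1 mg/h at 20 mM, then holding steady to about 100 mM. Expect your saline data to give twice the right figure for the two richer media. The 10 mM medium probably falls in between. Sugar reacting with ammonia before it leaves the silicone could explain this, but the chemistry is unsettled.

Run each of your three recipes without cells in the same plate type. Spread sampling over 30 hours, take three independent wells each time, and determine evaporation gravimetrically. Fit a straight line of glucose mass against time for each recipe, retaining the intercept as the initial burst and omitting any saturating points. Report 30 h × slope + intercept.

Growing cells consume ammonium, so check whether the cultures fall below 20 mM, where the feed could drift upward. Name the formulation in your methods too, since high-release silicone delivers nearly the same amount whatever the ammonium, pH or osmolality and requires a separate calibration.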